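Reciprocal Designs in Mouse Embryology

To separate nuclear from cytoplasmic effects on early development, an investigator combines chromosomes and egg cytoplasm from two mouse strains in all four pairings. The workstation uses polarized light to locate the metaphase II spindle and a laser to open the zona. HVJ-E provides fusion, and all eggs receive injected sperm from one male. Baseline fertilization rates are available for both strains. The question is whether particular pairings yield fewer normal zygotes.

It is convenient to build all four combinations, let them recover, and fertilize them together. Yet neither the optics nor the laser eliminates aspiration and fusion, which can activate eggs even when HVJ-E is used. Some waiting eggs enter anaphase without sperm, and a scheduling loss can then resemble strain incompatibility. Introducing sperm before an immediate spindle exchange can preserve fertilization near the level of injection alone.

Rotate among the pairings in small, uninterrupted rounds. Begin by injecting each intact recipient at a site distant from its spindle. Place it directly in cytochalasin B at about 2.5 µM (1.2 µg/mL) for 5–10 minutes. The concentration is low because retained drug can suppress the second polar body. Extract the resident spindle through a pipette with a 15 µm bore.

Next, draw the donor spindle into a 12 µm pipette and carry this karyoplast to 10% polyvinylpyrrolidone, serum substitute, and cytochalasin medium mixed 5:3:2. Expel and swing away the cytoplasm at one side and then the other, preserving the membrane. Without delay, treat half the karyoplast with HVJ-E for 40–60 seconds, pass it beneath the zona, and maintain pressure against the recipient membrane for 3–5 minutes. Fused eggs are washed thoroughly and cultured.

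For every pairing, normal fertilization equals the number of zygotes with two pronuclei and a second polar body divided by the number reconstructed. Compare it with injection-only eggs of the recipient strain. Where the mitochondrial genomes are distinguishable, digital PCR gives carryover as spindle-donor copies over total copies.

The benefit is not established generally. It derives from one laboratory, results from others are mixed, and the mechanism rests on qualitative staining. Investigators should first compare both sequences within sessions, using about 80 age-matched eggs each, and stain tubulin and DNA in a subset that includes reconstructed eggs awaiting sperm. A delay between injection and exchange remains untested.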